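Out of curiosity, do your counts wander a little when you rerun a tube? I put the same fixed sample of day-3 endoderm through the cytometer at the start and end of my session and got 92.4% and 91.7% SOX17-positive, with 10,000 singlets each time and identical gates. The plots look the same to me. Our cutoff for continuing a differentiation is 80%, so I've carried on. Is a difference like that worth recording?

Yes, a little wandering is normal, and you were right to carry on. With 10,000 events at about 92% positive, sampling alone lets two runs differ by up to roughly 0.75 percentage points 95% of the time. Your 0.7 fits within that, even before allowing for slight instrument drift, and both readings are far above your cutoff.

I'd record both numbers in one line, such as "SOX17 92.4%, same tube 91.7% at end of session, passed." Treat them as repeat readings of one sample, and report whichever you normally would. There's nothing to investigate or rerun.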